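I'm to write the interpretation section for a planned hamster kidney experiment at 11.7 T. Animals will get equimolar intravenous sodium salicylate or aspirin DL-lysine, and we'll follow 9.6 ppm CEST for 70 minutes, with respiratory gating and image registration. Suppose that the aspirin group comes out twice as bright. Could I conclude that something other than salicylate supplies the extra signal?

Breathing artefacts are everyone's first suspect, but gating and registration already address those.

What bothers me is the word "extra". It presumes that giving a product directly fills the tissue as well as any precursor could. Equal moles injected needn't mean equal moles in an organ. With swift conversion, a precursor that distributes more favourably could leave more product there.

Aspirin is my precursor, and esterases generally turn it into salicylate quickly. If I assigned the surplus to another molecule, I might send us hunting for a metabolite when the kidney simply holds more salicylate.

Mice give me grounds for caution. Although aspirin itself is silent, its lysine salt yields a steeper rise and around threefold more kidney contrast than sodium salicylate, with both cresting at 30–40 minutes. The evidence is modest, delivery is only the apparent explanation, and hamsters may differ.

I'll write that brighter kidneys alone wouldn't establish a second source. I'll request a lysine-only control, T1 correction, and kidney mass spectrometry at the peak for salicylate and 2,5-dihydroxybenzoate, whose 8.5 ppm signal overlaps slightly. If delivery accounts for the difference, tissue salicylate should be correspondingly higher after aspirin.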